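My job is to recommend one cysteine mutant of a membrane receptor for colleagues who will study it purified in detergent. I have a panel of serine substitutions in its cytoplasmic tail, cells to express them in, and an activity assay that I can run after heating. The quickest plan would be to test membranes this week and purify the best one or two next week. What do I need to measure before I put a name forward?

My shortcut assumes that the order in membranes survives purification. For human CB2 in Façade-TEG with cholesteryl hemisuccinate, it doesn't. Changing the palmitoylated tail cysteine to serine barely registers in membranes but badly destabilizes the purified receptor, while a neighboring mutant that suffers in membranes ends up close to wild type. There, I would throw away the better mutant. Nor could I read the palmitate's position from the membrane results.

That is one pair in one receptor and detergent, so I can't say whether my panel will do the same. I can measure it, at the price of one purification per candidate.

I'll express everything beside wild type in one cell batch, keep some membranes, and purify even the unpromising mutants into my colleagues' exact detergent. Holding ligand, heating protocol and assay constant, I'll heat replicates, pull aliquots onto ice, and calculate activity left over activity at the start. I'll count a change in standing against wild type only if it exceeds replicate scatter. Wherever the two formats disagree, my recommendation will follow the detergent result.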